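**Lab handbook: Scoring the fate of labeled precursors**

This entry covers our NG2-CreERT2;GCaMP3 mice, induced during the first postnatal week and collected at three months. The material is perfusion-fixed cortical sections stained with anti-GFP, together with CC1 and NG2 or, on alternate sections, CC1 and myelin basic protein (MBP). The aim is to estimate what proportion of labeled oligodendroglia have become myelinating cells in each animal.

Count the GFP-positive cells and report their stage proportions in the usual way. This mouse line gives a skewed sample when cells are chosen by native fluorescence in live slices, because GCaMP3 dims with maturation and myelinating cells get overlooked. Our sections are amplified with anti-GFP, so detection does not depend on the indicator's own brightness, and no adjustment for live selection is needed.

1. Check the staining controls. Reporter-negative tissue sets the background, and labeling throughout the counting depth shows that the antibodies penetrated.
2. Place fields by systematic random sampling within the cortical region of interest. This prevents attractive or crowded areas from being overrepresented.
3. Collect confocal stacks with planes about 0.3 µm apart wherever processes will be traced. Projections can make unrelated myelin seem to belong to a labeled cell.
4. Mark every GFP-positive soma within the counting frame, working blind to group so that expectations cannot influence the score. Exclude pericytes on vessel walls, since they also express NG2 and can be labeled.
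5. On the NG2 sections, score NG2+/CC1− cells as precursors and CC1+/NG2− cells as oligodendrocytes. This gives the proportion that has differentiated.
6. On the MBP sections, score cells whose processes join MBP+ sheaths as myelinating, and CC1+ cells with ramified, MBP-negative branches as premyelinating. CC1 alone covers both stages. Log any cells that cannot be traced, so that readers can judge the uncertainty.
7. Divide the myelinating count by all labeled oligodendroglia counted on those same sections. Calculate one value per mouse, because cells from the same animal are not independent replicates.
8. State the induction age, collection age and use of anti-GFP in the methods, so that others know which population the proportions describe.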